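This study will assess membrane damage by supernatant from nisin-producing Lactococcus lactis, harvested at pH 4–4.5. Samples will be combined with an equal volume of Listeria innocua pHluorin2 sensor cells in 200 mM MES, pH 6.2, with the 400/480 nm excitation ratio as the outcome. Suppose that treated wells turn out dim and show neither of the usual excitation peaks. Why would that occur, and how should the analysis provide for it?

Acidic, lactate-rich supernatant can collapse this sensor's spectrum despite the buffer. The two readings can still be divided, but the result no longer reliably measures membrane integrity. The mechanism is unsettled. Low pH and lactate may act together, or bacteriocin pores may admit acid that quenches the protein, an idea that has not been tested. Prior neutralization preserves both peaks in either case.

**Sample preparation.** The primary analysis will use supernatants set to pH 6.2 with 1 M NaOH before they meet the cells. This is the step that makes membrane damage readable.

**Preliminary check.** The most acidic producer and non-producer samples will each be divided in two. One portion will be taken to pH 6.2, and the other will receive the same volume of water. After 30 minutes with sensor cells, excitation spectra and well pH will be recorded, together with medium and permeabilized controls. This comparison detects interference without identifying its mechanism.

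Collapse in neutralized portions, or failed controls, will halt the work for troubleshooting. Raw samples will be permitted only if the unadjusted portions show both peaks and agree with their counterparts in ratio and pH, and then only up to the acid load checked. Otherwise, every sample will be neutralized.

**Acceptance of readings.** Each well will be excited at 400, 440 and 480 nm, with emission measured at 520 nm. Its ratio will enter the analysis only when F440 is less than (F400 + F480)/2. This criterion identifies collapsed spectra, although any gain in correctly classifying producers remains to be demonstrated.

**Scoring.** Accepted ratios will be compared with both controls, and a decline toward the permeabilized value will be read as membrane damage. Excluding samples that fail the criterion could remove active ones, so they will be assayed again at pH 6.2 and scored from a passing repeat.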